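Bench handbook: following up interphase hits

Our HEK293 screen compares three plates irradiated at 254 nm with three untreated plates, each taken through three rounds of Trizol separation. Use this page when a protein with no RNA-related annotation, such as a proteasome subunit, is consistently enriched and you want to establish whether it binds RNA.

Such hits can arise without binding, because crosslinked complexes bring additional uncrosslinked protein into the interphase.

1. Mix equal numbers of irradiated heavy-SILAC and unirradiated light cells before adding Trizol. Controls extracted separately underestimate carryover, however many you run.

2. Calculate bound over free protein as (heavy − light)/(2 × light). Distrust values below 1, where free protein dominates.

3. Blot matched aliquots with and without RNase before proteolysis. Since RNA retards migration, claim binding only if digestion strengthens the normal-sized band. No change means unproven, because free protein can conceal a shift.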